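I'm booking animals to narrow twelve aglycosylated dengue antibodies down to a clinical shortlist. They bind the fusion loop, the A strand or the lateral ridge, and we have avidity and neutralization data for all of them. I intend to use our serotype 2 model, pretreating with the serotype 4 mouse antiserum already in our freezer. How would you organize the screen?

Get human serum before you book. Candidates apparently must outcompete the enhancing antibodies, and your mouse antiserum could eliminate ones that cope well with a human repertoire.

1. Request convalescent sera from two or more donors with primary serotype 1, 3 or 4 infections. Handle each separately.
2. Titrate them on K562 cells to locate peak enhancement.
3. At that dilution, give virus 30–45 minutes with serum, then the same with candidate, diluted twofold from 2,000 ng/mL. Add cells and run flow cytometry after 48 hours.
4. Divide percent infected by the serum-only value. Below roughly 0.5 at 1,000 ng/mL suggests protection. Across epitopes, trust this over avidity or neutralization.
5. Pilot each serum's volume in mice. Give serum on day −1, sublethal challenge on day 0 and treatment on day 1, testing all twelve.
6. Confirm that nonimmune-serum and known-protective controls survive, while nonbinding controls reach humane endpoints.

Shortlist on human-serum survival, and adjust the culture cutoff if it disagrees. Support for this is slim: human serum may just be easier, and neither model is clinically validated.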